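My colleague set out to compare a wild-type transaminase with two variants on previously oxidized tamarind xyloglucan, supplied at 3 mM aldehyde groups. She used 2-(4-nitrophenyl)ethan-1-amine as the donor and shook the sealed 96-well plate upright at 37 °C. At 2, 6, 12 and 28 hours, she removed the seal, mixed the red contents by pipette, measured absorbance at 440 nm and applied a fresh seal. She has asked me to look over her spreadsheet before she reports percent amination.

These readings can indicate activity, but the percentages require a new run. The red material is insoluble, and mixing it produces an opaque suspension with errors of unknown size and direction. Any deposit on the discarded seals was also lost. No correction factor will recover the values.

The essential change is to incubate the plate upside down under a single adhesive film. The precipitate then accumulates there as a transparent coating, which must remain in place for every measurement.

She should prepare four 200 µL wells per enzyme, with xyloglucan, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5, plus enzyme-free blanks. After sealing firmly with optically clear PCR film and taking a baseline, she should shake at 600 rpm and 37 °C with the liquid resting on the adhesive. Each time point consists of righting the sealed plate, averaging nine positions per well at 440 nm, and turning it back over.

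Calibration requires 0.1–1.0 mM pyruvate, handled alike and run to completion over about 24 hours, with an HPLC check if available. These wells also let her test her film for leaks and linearity. Product in mM equals (blank-corrected absorbance − intercept) / slope, and percent conversion equals 100 × product / 3. Her report should specify that the denominator includes only oxidized residues. Above 1.0 mM product, or one-third conversion, she needs a smaller volume and new standards.

Only when the run ends should she remove the film, rinse it with water and read it on a clean plate. Reading the remaining liquid separately will reveal whether gelled xyloglucan has held back color.

She should compare entire time courses, since an early leader may inactivate. Evidence for accuracy on polymers is thin, and the signal reflects donor use, so key yields need direct product analysis.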